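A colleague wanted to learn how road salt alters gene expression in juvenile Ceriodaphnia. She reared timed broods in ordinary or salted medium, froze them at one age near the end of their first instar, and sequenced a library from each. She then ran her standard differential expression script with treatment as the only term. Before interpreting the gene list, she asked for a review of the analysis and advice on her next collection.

Matching by age and testing treatment alone is customary, but it assumes that all broods are equally close to molting. In Daphnia, carefully timed broods can divide into molt sub-stages that dominate expression. If salt slows these animals, transcripts that rise before molting will seem repressed and those that fall will seem induced. Extra replication cannot cure that bias.

The evidence comes from a single Daphnia clone, so she should first check across a Ceriodaphnia molt cycle that chitin synthase 1 (kkv) and neverland1 (nvd1) go from low after molting to high before it. She should then proceed as follows.

1. Display both markers on a principal component plot of roughly 500 highly variable genes, and assign sub-stages from the clusters and marker levels.
2. Count salted and control broods in each sub-stage, and compare only where both are replicated. This matters most. Report imbalance and exclusions, and retain everything if there is no split.
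3. Take the first principal component of the two markers' variance-stabilized counts as a phase score. With several sampled stages, regress it on stage and use the residuals.
4. Within each stage, compare `~ phase + treatment` with `~ phase` in a likelihood-ratio test.
5. Verify that the groups' scores overlap, because otherwise salt and phase cannot be distinguished. Compare adjusted and unadjusted fold changes. Inspect cuticle and protease genes but keep them, since they may respond to both.
6. Analyze phase as an outcome if delay matters, because adjustment removes effects acting through it.

Next time, she should again keep broods separate, use similar sibling numbers, collect spares, and consider adding a postmolt harvest, when a split may be less likely. If sequencing everything is unaffordable, she could select matching broods by RT-qPCR of both markers against stable reference genes, although that prescreen is untested.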